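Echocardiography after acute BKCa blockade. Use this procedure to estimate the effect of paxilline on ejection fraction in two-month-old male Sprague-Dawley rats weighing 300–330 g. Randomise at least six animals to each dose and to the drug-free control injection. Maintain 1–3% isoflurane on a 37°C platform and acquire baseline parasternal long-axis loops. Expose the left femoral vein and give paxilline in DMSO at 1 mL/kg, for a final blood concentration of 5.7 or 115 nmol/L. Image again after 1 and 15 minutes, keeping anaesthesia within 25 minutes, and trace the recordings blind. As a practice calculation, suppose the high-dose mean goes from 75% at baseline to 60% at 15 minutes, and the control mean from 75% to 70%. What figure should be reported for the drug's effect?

I start with what ejection fraction responds to. It comes from the traced diastolic and systolic cavity sizes, so it changes with filling, afterload and heart rate as well as contractility. The treated animals fall by 15 percentage points and the controls by 5, and I need to decide whether the difference belongs to paxilline.

The solvent is my first concern. At 1 mL/kg, each rat receives about 0.3 mL of DMSO into roughly 20 mL of blood, or around 1.5% before it distributes further. That could cause some haemolysis and alter vascular tone or contraction, especially at one minute. However, I take the drug-free injection to be the same volume of DMSO, given the same way, so its effect is already in the control change. To explain the result, DMSO would have to act much more strongly in one randomised group than in the other, and I see no reason to expect that. A saline control would leave this unresolved, but nothing here suggests one.

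Isoflurane and the venous cutdown could also lower ejection fraction, but both groups share them, with the same warming and timing. Anaesthesia would have to be consistently and substantially deeper in the treated rats to produce another ten points, which seems unlikely. If paxilline did nothing, I would expect both groups to finish near 70%, and the treated group finishes well below that.

I would therefore report that high-dose paxilline lowered ejection fraction by 10 percentage points relative to vehicle at 15 minutes, calculated as (60 − 75) − (70 − 75), with a confidence interval from the individual animals' changes. That is the drug's net effect in anaesthetised rats at a nominal 115 nmol/L, including any action through heart rate or loading.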